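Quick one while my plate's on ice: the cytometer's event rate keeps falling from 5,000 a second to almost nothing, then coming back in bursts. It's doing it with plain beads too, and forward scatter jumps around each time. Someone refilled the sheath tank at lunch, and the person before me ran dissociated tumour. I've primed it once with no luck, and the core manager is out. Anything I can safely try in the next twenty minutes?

My best bet is air or a pressure leak from the sheath refill, followed by a partial tumour clog. Check the tank first, since priming won't fix either a bad seal or an air-filled filter.

1. Go to standby. If the tank is pressurised, vent it, check it isn't overfilled, reseat the lid and gasket, and click the connectors home. Repressurise and listen for hissing. Check for kinked lines and a full waste tank too.
2. Look for bubbles in the sheath filter, and bleed it through its vent if users are allowed to. Then prime twice.
3. Run beads in a fresh tube, since a cracked one can lose pressure. A steady plot of forward scatter against time for a minute means you're ready.
4. If it still stutters, run the core's approved cleaner or 10% bleach on high for five minutes, then water for five, and retest. Use the built-in unclog cycle if there is one.

Don't poke the probe or open the flow cell. If the beads remain unstable, move to another cytometer or, if your assay tolerates it, fix in 1 to 2% formaldehyde for 15 minutes, wash, and keep the plate dark at 4 °C until tomorrow. PI and DAPI viability staining won't survive fixation.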